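When does "off" mean zero?

In engineered E. coli, T7 promoters keep driving expression even with saturating repressor, possibly because polymerase slips in after DNA replication. Models that assume complete shutdown overestimate repression, especially when polymerase is plentiful.

In magnetic resonance imaging, lamps switched off at the wall can still emit radio noise, probably from live power supplies. Comparing lit and dark rooms misses this, so the reference requires opening the circuit breaker. Both systems have been disabled but remain able to act.

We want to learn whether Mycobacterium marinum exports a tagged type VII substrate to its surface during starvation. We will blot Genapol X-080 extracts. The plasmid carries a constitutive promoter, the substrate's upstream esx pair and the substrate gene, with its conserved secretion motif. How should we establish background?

Background requires an inactive reference. Anything merely disabled may keep working, making real signal look like baseline.

| Case | Apparently off | What can remain |
|---|---|---|
| Promoter | Repressor bound | Expression |
| Lighting | Wall switch off | Radio noise |
| Export | Motif tyrosine changed to alanine | Extractable substrate |

Subtracting a motif mutant's band could therefore erase your result. The analogy cannot predict the size, but limited evidence shows that this mutation can abolish release into the medium while leaving the Genapol band roughly unchanged, for unknown reasons.

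Delete both esx genes instead, preserving the promoter and the substrate's ribosome-binding site, coding region and tag. Blot cells, supernatant, extract and extracted pellet under starvation. Accept the control if substrate is present in cells but absent from both supernatant and extract.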